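A toxicologist would naturally assume that if a control drug makes kidney cells on a chip release the injury marker KIM-1, any damaging compound will. Yet some kill cells while release stays flat, possibly by hindering the marker's shedding.

Worm geneticists similarly expect the regulator DAF-16 to switch on two genes, as it does in insulin-signalling mutants. A sensory mutant can depend on DAF-16 for longevity and switch on neither, and nobody knows why. In both fields, the control has a response that other positives may lack.

**Exercise**

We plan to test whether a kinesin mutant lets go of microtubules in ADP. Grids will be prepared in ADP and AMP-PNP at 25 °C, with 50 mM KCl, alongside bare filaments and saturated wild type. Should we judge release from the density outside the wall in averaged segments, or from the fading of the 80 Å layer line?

**Solution**

One option treats a missing signature as proof of absence, which fails whenever a sample has the activity without the control's other habits. Wild type corresponds to the control drug or insulin-signalling mutant, and its rigid posture to shedding or gene induction. A mutant that stays attached in ADP but becomes mobile would lose much of its line, so we would overestimate release.

Use the density, because the line can fade through loss of either order or occupancy. Average segments regardless of their appearance, scale the profiles to tubulin at matched defocus and protofilament number, and integrate a broad outer band. Avoid peak height, which movement also lowers. If density stays near the saturated control while the line fades, report disordered binding. Then run co-sedimentation in the same ADP buffer, where retained motor should pellet with microtubules and stay soluble without them.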